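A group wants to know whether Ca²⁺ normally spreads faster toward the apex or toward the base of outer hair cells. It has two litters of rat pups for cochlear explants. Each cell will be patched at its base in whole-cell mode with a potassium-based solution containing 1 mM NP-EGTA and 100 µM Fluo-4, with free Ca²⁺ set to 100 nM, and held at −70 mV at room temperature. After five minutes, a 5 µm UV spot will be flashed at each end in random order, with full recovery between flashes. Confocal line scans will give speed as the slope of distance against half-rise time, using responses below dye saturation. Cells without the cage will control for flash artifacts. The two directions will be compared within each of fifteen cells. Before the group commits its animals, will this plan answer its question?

Several features of the design protect the comparison. Testing both directions in one cell removes differences in size and dye loading, while random order and full recovery keep rundown from favoring either end. Cage-free cells will expose flash artifacts, and avoiding saturation keeps half-rise times meaningful. Fifteen paired measurements could reasonably reveal a large, consistent asymmetry. Room temperature will alter absolute speeds, but applies to both directions.

The harder issue is whether the cell still handles Ca²⁺ normally. Spread depends largely on what binds the ion and how quickly those molecules move. NP-EGTA has a dissociation constant near 80 nM, so at 100 nM free Ca²⁺ roughly 0.45 mM of the cage is unoccupied. At equilibrium, that would bind about two thousand ions for each additional ion left free, with Fluo-4 adding faster buffering. Meanwhile, the pipette removes native mobile buffers, including oncomodulin, which becomes abundant as outer hair cells mature. Five minutes may leave that washout incomplete, but the cytoplasm will already be an artificial mixture.

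Would this cancel within a cell? It would if it merely multiplied both speeds by the same factor. However, a uniform mobile buffer can carry Ca²⁺ past localized uptake sites and suppress release from stores, hiding the very processes that might make spread directional. The pipette is also always at the base, where it supplies fresh buffer and removes Ca²⁺. Equal speeds could therefore mean that a real asymmetry was erased, while unequal speeds could reflect the pipette's position. Neither the cage-free controls nor more cells would distinguish these readings.

The size of the distortion is uncertain, but the plan is unlikely to establish what happens normally. The group should first use a few pups to pilot the same paired flashes in unpatched cells, loaded with membrane-permeant forms of the cage and dye. Because these still add buffering, the pilot should compare the lowest workable loading with a higher one. The remaining animals should be committed only if the directional result holds at both.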